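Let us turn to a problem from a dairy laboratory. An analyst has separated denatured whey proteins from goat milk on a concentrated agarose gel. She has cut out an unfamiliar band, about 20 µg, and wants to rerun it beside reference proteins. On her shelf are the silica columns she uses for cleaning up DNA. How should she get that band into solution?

She should add a reducing agent before she melts anything. Treated like DNA, protein apparently sticks to silica and stays there, perhaps because heating oxidizes it into aggregates. So she brings the slice to 5 M NaI and 1 M NaCl, just below pH 5, adds about 1% fresh DTT, and only then heats. She loads the column, rinses with absolute ethanol, and elutes with 0.1% SDS in 20 mM Tris, pH 8. Remember the order, because DTT at elution alone comes too late. The gain's size is uncertain, so she should compare against a DTT-free control.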